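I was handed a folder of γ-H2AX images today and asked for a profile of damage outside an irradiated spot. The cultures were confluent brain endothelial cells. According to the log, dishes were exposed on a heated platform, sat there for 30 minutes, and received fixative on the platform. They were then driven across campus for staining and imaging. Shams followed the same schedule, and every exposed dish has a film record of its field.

Does the drive matter? Moving live cultures after exposure can lower distant damage, probably by diluting the messengers that cells use to relay the signal. These cells were already fixed when they left the platform, so signalling had ended undisturbed. I need neither a transport comparison nor a caveat about underestimation.

I will draw the border at two thirds of maximum film intensity and bin nuclei by distance. For each bin, I will calculate 100 × positive nuclei / total nuclei, subtract the sham percentage, and report the profile as measured.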